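A tube of citrated blood turns gently on a mixer, awaiting its platelet count. All the while its platelets are sticking together, and the analyser misses those in clumps. Within hours, a healthy donor can appear mildly deficient.

A slab of thawed, unfixed brain lies in warm stain for weeks. Its own enzymes break it down, and the finished slide shows misleadingly few neurons. One process is clumping and the other digestion, but in both an apparently harmless wait alters the specimen.

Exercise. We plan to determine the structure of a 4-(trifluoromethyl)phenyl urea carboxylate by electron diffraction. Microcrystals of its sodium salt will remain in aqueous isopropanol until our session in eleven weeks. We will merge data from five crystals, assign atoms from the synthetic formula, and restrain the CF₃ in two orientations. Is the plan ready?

Solution. Nothing confirms the sample's identity after its long wait, although any continuing reaction will enrich it in products. The suspension corresponds to the tube or the staining jar, with water as the possible agent. Restraints could then impose the parent's shape on something else, giving a plausible but false structure. Chilling helps the brain tissue, but is untested here.

The plan needs an identity check. The aryl CF₃ of a tetrabutylammonium salt of this type can become carboxylic acid during weeks in aqueous ethanol, which is grounds for suspicion with another cation and alcohol. Just before the session, compare liquor, washed crystals and original solid by negative electrospray, watching for a 23.998 Da loss. Then leave the terminal atoms out of the first refinement, and look for two peaks around a planar carbon. Apply the disorder model only if the results support fluorine.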